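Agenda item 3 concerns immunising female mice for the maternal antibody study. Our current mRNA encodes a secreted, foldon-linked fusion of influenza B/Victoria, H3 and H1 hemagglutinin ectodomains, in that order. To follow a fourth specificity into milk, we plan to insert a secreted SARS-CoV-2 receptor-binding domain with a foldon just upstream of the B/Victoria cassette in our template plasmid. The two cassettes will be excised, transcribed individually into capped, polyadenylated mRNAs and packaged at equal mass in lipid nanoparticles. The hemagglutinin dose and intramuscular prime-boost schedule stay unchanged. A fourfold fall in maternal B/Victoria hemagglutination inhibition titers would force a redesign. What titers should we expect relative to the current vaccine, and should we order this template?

We should follow what the cell actually receives. An extra domain fused ahead of B/Victoria could crowd it or disturb its folding, but our cassettes are separated before transcription. The hemagglutinin message keeps its own cap, signal peptide and tail, and encodes the same protein as before. Being downstream in the plasmid costs it nothing.

Equal mass at an unchanged hemagglutinin dose doubles our RNA and lipid. The hemagglutinin message is roughly five kilobases and the new one about one, so we add around five times as many molecules. Ribosome demand tracks total coding length more closely, however, making the load about double. Ordinary mouse doses are unlikely to exhaust translation or secretion, and even a fixed capacity would only roughly halve hemagglutinin output. Titers generally fall less than proportionally with dose after a boost, and the extra lipid adds adjuvant activity.

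The shared foldon deserves more thought, because both proteins can enter the same endoplasmic reticulum, with the smaller one in excess. Mixed trimers are therefore a risk. Against that, the long chains have several hemagglutinin domains whose contacts should favour their own kind. Inhibition titers also depend mainly on head epitopes that fold within a single subunit, so some mixing need not cost much. A fourfold fall would probably require a large loss of secreted, immunogenic protein.

Immune competition looks smaller still. The receptor-binding domain recruits different B cells, and going from three specificities to four should only modestly dilute shared help. Nor should the new antibodies crowd others out of milk, since vaccine-specific IgG is a minority of the total being transported.

We should order the template as designed and expect maternal B/Victoria titers close to those from the current vaccine, most likely within one twofold dilution. We can be fairly confident, though not certain, of avoiding the fourfold fall that would force a redesign.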